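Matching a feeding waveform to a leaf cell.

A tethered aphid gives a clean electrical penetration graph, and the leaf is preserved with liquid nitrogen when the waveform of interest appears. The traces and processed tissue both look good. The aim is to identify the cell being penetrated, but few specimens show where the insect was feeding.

Likely cause: If nitrogen was poured on the aphid for speed, the stream may have knocked it loose and withdrawn the stylets that mark the site.

First check: Examine the undersides in ethanol under a stereomicroscope with transmitted light. A missing body does not mean failure, as it usually breaks away from embedded stylets.

Remedy: Put the leaf between the stream and the insect. Secure the attached leaf and the wire's contact to one rotatable holder. Allow the aphid to take hold of the underside, then roll the holder until it hangs below. Confirm the waveform, keep recording, and pour on the upper face. Cover immediately with powdered dry ice before transferring to 95% ethanol at −78.5 °C.

Normal yield: Correct technique still retains stylets in just one of every two or three attempts. Freeze at least two to three times the number needed, and add more for dissection losses.

Limits: Support comes from hands-on work with small aphids on thin melon leaves. Stems and thick leaves may freeze through too slowly, so compare retention and tissue preservation from both directions before switching.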